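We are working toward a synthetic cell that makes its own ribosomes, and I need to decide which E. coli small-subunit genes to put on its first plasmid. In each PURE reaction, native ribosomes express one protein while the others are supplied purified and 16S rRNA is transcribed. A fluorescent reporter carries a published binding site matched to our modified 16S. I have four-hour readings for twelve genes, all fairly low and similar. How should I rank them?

Most people would sort by fluorescence, but that could rank how much reporter the native ribosomes made. Their leak on published orthogonal Shine–Dalgarno (SD) sites varies by lab, from undetectable to around 10% of normal expression, enough to hide weak new subunits.

1. Test your reporter and a normal one with native and engineered subunits separately, subtracting a blank without 16S.

2. Calculate leak as native output from your reporter divided by native output from the normal one. Calculate discrimination as engineered output divided by native output, both from your reporter.

3. Keep the pair if leak is low and discrimination high. Otherwise, consider complementing the standard strong SD and the anti-SD, preserving antiparallel pairing and start-codon spacing. Supply purified bS1. Leak may fall to background, around 2%, but evidence is narrow, so remeasure it.

4. Leave normal SDs on the twelve genes. It is acceptable for new subunits to read them too.

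5. Repeat the screen, expressing uS7, uS8 or uS15 two hours before rRNA transcription. Confirm that omitting the 16S template gives background, then compare each gene against its omission. Dispensable proteins and template competition can both shrink that difference.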